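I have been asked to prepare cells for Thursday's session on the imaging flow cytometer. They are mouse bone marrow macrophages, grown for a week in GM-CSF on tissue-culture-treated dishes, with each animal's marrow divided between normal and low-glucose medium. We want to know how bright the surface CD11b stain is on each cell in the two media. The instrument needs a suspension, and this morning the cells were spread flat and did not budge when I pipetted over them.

My instinct is to leave them in Accutase in the incubator until they float. But warm digestion lowers CD11b staining, probably by cleaving the protein, and a camera will register that loss just as an ordinary cytometer would. Pairing the dishes cannot guarantee that both lose the same amount.

So I will rinse with calcium- and magnesium-free PBS, give them ten timed minutes of room-temperature Accutase, and collect into cold medium with 10% serum. Plenty will stay stuck. Those I will gently scrape into cold PBS and pool with the rest, without adding heat or time.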